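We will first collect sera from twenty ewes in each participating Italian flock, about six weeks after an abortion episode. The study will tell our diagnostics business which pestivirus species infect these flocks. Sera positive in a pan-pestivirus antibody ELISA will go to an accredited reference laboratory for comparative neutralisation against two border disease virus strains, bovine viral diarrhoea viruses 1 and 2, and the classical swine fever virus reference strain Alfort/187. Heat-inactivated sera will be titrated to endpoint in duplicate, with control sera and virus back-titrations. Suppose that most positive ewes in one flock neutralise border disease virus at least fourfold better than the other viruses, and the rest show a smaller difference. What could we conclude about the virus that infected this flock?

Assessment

How much does a fourfold advantage actually identify? Pestiviruses share neutralising epitopes, particularly on E2, so antibodies raised against one species also neutralise others to varying degrees. The highest titre points to the closest antigenic match among the viruses offered. If the infecting virus is absent from the panel, one of its relatives can still win clearly. For example, a serum with a titre of 2,560 against its own virus might give 320 against border disease virus and 80 against the others. Without that first number, it would look like a straightforward border disease result.

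Is an absent virus a realistic concern here? Yes, Italian small ruminants harbour Tunisian sheep-like pestivirus and a distinct ovine pestivirus closely related to classical swine fever virus. Neither is represented. Would Alfort/187 reveal them? It might, but titres vary between strains within a species, so one swine fever strain is an unreliable substitute. Testing twenty ewes cannot fix this, because animals infected by the same virus would share the same misleading pattern.

Could ordinary titration error explain the result? Fourfold is only two doubling dilutions, so individual sera can slip across the threshold. Yet duplicates, controls and agreement across most positive ewes make a chance flock-wide pattern unlikely. The smaller differences in the remainder fit assay and animal variation without requiring a second virus.

Does the timing matter? Six weeks is generally enough for neutralising antibodies to develop, so sampling is not too early. They persist for years, however, and cannot date the infection or establish what caused the abortions.

My reading is that this flock was exposed to a pestivirus antigenically closer to the border disease strains than to the other strains tested, with its species unconfirmed. I am confident of that much. Border disease virus is plausible, but naming it risks misclassifying a relative, so a species report should await RT-PCR and sequencing from fetal material or a persistently infected lamb.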